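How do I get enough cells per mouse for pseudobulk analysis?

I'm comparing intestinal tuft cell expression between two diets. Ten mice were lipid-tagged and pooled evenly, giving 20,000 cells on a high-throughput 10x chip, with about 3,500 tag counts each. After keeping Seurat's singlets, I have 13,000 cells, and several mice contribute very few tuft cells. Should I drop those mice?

Revisit the assignments before dropping anyone. Seurat's HTODemux, like GMM-Demux, can discard more singlets as doublets when tags are sequenced deeply. You should see approximately 0.4% × 20 × (1 − 1/10) = 7.2% doublets. If yours are well above that, reassign with deMULTIplex2 or demux_tags and rebuild the pseudobulks. Confirm by subsampling reads, as the evidence is sparse. Going beyond about 100 counts mostly helps noisy libraries. Afterwards, recheck doublet and unassigned totals: hashSolo and permissive hashedDrops can retain doublets, while default hashedDrops can withhold good cells.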